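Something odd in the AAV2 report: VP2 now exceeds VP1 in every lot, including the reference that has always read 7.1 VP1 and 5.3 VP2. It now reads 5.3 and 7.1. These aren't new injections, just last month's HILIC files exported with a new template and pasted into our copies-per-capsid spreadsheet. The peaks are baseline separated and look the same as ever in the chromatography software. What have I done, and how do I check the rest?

You have almost certainly swapped VP1 and VP2 between the export and the spreadsheet. The same injections giving exactly the same two numbers in reverse points to bookkeeping, so nothing needs reinjecting.

Most likely, the new template sorts the peaks differently and the spreadsheet reads them by position. On amide HILIC the usual elution order is VP3, VP1, VP2, so sorting by name, retention time or area can give different lists. The other possibility is that the template brought its own peak names or pulled results from a different processing method.

To tell which, put the reference's old and new exports beside its chromatogram and compare name, retention time and area. If each name still has the right time and area but the rows or columns have moved, it's the paste. If the VP1 name now sits at VP2's retention time, correct the assignments in the software. If both exports agree completely, compare the spreadsheet's labels and formulas with last month's copy.

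The exact reversal is a further clue. If your sheet corrects each protein for mass or tryptophan content, swapped raw areas would get the wrong factors and give different numbers. So either it applies no such correction, or the swap happens after that step. Fix the mapping and recalculate rather than exchanging the final figures by hand.

For the rest, save a copy of the faulty version, then re-export everything that went through the new template, including other serotypes. The reference should return to 7.1 and 5.3, leaving 47.6 for VP3 if you normalise to 60. That total can't reveal a swap, so check each lot's assignments by retention time and confirm that the sample names stayed with their data. Reissue any reports already sent.

To prevent a repeat, have the sheet look up values by sample and peak name, and flag any retention time or reference result outside its usual range. Until then, use the old template.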